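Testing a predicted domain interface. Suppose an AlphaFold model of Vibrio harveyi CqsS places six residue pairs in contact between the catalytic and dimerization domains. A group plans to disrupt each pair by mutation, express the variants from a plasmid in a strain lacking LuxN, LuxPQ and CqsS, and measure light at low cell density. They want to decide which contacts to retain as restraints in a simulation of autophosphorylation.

The choice of restraints depends on what an unchanged result means. Full repression shows that CqsS is active, but it does not show that activity is normal. The ATP-site variants H324A and S374A keep these cells fully dark when supplied on a plasmid, although the purified proteins reproducibly give much weaker autophosphorylation bands. Most likely, a little activity is enough for the entire response. An interface mutant could be overlooked in the same way, and a useful contact discarded.

Begin by testing the reporter with wild type, weak S374A and inactive N320A. If the first two are indistinguishable, compare all three at native and reduced expression. There is no assurance that this will separate them, but use any condition that does.

Next, measure the interface mutants. Confirm expression of those that stay bright, since absence of the receptor produces the same result as loss of its activity.

Then take the decisive step, which is to assay every dark mutant directly. Purify it in parallel with wild type and N320A, and incubate equal amounts with [γ-32P]ATP for matched times. Resolve the proteins by SDS-PAGE, image the label, and compare bands relative to protein loaded. Repeat to confirm any difference. The procedure requires membrane-protein purification and radioisotope facilities, and it describes the enzyme outside the cell.

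If the weak control never separated in cells, perform this comparison at both low and millimolar ATP. A defect that disappears at high ATP points to assay conditions. One that remains may be hidden by the reporter or corrected by the native membrane.

Finally, combine the results. Record a dark mutant with weak labeling as "impaired in vitro." This supports a role for the residue without proving the predicted pairing. Retain such contacts as provisional restraints, and never reject a contact solely because its mutant represses light.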